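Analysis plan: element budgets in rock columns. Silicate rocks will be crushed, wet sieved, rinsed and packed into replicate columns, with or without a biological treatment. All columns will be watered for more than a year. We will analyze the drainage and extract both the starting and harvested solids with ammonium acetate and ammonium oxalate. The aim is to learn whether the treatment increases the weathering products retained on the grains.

For each element and reagent, the treatment effect will be the mean treated pool minus the mean pool in equally leached controls, reported with its uncertainty as a relative effect. Starting rock will not serve as a blank. Even after washing, it can yield more than weathered rock, especially basalt, probably because crushing leaves reactive surfaces that leaching removes. Subtracting it gives new secondary material minus lost extractability, which can be negative despite precipitation. Initial and final amounts will therefore appear side by side, labeled only as acetate-extractable and oxalate-extractable.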